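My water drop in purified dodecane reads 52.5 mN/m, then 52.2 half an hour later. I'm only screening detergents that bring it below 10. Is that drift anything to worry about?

No, that's fine for your purpose. Clean dodecane against water is about 52 to 53 mN/m at room temperature, and losing 0.3 in half an hour suggests only a trace of impurity or a little temperature or drop volume drift. Any detergent that gets below 10 will overwhelm that, so go ahead with the screen.

Run a quick water blank between detergents to catch carryover, and clean again if it falls by more than about 1 mN/m in a few minutes. Have a finer needle handy too, because low tension drops detach at much smaller volumes. If your best candidates go below roughly 1 mN/m, a spinning drop instrument will rank them more easily.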